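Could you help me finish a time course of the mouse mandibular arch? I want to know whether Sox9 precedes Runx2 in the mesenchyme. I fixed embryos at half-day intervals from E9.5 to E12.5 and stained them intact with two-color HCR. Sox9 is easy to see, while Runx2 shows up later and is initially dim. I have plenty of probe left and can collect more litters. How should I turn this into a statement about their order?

A quick reading could date Runx2 too late, exaggerating the gap or even creating it. Fixed whole mounts can miss faint expression in dense facial mesenchyme, and the dimmer gene suffers most. Save your spare probe, because an arch that stays dark at a higher concentration may still express Runx2, even if other tissues light up.

The change that matters is to date both genes by HCR on fresh-frozen sections.

1. Dissect new litters quickly in cold, RNase-free PBS and stage them by morphology. Include every age that looked negative.
2. Put the heads in OCT without fixing them, freeze at once on dry ice, and keep them at −80°C.
3. Collect serial 12–20 µm sections of the entire arch on charged slides, so that you cannot skip a small domain.
4. Fix the slides for about 15 minutes in cold 4% paraformaldehyde.
5. Give them five minutes each in 50%, 70%, 100% and fresh 100% ethanol, then rinse in PBS. Leave out protease at first.
6. Prehybridize at 37°C for 10–30 minutes, hybridize with both probe sets at 4–16 nM, and wash and amplify as usual.
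7. Image at constant confocal settings, with Runx2 in a channel that has little autofluorescence.

These are starting values, so tune the probe for signal over background in your youngest positive arch. Accept a stage when signal exceeds no-probe controls in neighboring sections and several embryos, and keep going younger until the arch is negative.

Report each earliest detection with the preparation used. If your youngest sample is positive, write "at or before" that stage. If the genes appear together, leave their order unresolved.

Support for this advice is qualitative and narrow, and the delay for Runx2 could be different or absent. Comparing your sections with whole mounts of matching stage will tell you.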